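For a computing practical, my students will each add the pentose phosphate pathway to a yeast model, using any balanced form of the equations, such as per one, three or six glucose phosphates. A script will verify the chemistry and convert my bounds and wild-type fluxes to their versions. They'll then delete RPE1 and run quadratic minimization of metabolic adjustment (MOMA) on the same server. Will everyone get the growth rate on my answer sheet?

Typing errors would be most teachers' first fear, but your script checks for those.

Notice, though, that each student chooses the units for part of a least-squares problem. The compromise reached in such a problem leans toward the numerically largest terms, so different units can give different answers.

Someone who writes a reaction for six molecules gets a sixth of the flux, and pays a thirty-sixth as much for changing it. Their mutant may settle elsewhere, with faster or slower growth, and you could mark correct work wrong.

Equivalent models needn't agree under either form of MOMA, because summing over fluxes makes coefficient scaling matter. Have the class minimize changes in metabolite turnover instead. They should split reversible reactions, compute each internal metabolite's production from coefficients times fluxes, and minimize the summed absolute differences from wild type under the usual constraints. The six now cancels. Put the optimal distance on your sheet, along with the lowest and highest growth possible at that distance.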